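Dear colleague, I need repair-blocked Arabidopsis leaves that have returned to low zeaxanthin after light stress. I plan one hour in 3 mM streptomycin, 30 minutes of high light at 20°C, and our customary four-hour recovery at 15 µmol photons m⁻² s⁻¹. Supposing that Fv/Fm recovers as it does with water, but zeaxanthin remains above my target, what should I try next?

Dear colleague, most people would ask whether the epoxidase has enough light, but your recovery setting supplies that. Look instead at the inhibitor, which is present throughout a process you assume it ignores. A pool reflects both formation and removal, and a drug aimed elsewhere can swell it by hindering removal. Aminooxyacetate can raise bacterial hydrogen sulfide in this way, probably by inhibiting sulfide-consuming relatives of its intended target.

For you, the removal step is epoxidation. Overlook that, and you might blame your plants or waste weeks adjusting lamps.

Streptomycin slows zeaxanthin epoxidation even when Fv/Fm behaves normally, and despite the epoxidase being nuclear-encoded. Unlike the suspected bacterial mechanism, this appears indirect and may follow the repair block itself, so another antibiotic is no assured cure.

Next, run water and streptomycin leaves side by side, taking HPLC samples before exposure, at its end and through recovery. Similar peaks followed by a slower fall with the drug would point to reduced epoxidation. Then test longer recoveries, accepting leaves on measured zeaxanthin, since their return to your target isn't guaranteed.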